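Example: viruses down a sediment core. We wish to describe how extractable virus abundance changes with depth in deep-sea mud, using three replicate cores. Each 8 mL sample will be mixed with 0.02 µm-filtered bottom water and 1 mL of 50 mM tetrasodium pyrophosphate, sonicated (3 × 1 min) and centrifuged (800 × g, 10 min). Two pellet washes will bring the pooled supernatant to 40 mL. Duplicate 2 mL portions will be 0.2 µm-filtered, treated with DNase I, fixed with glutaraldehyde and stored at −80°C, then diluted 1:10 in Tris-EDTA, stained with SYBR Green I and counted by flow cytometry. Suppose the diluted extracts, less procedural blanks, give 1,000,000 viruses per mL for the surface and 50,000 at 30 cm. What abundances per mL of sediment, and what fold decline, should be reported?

The counts must be converted back through two steps. Multiplying by 10 reverses the Tris-EDTA dilution, and multiplying by 40 ÷ 8 = 5 converts the pooled extract to the original sediment volume. The overall factor is 50. Taking 2 mL portions does not alter the concentration, and the pyrophosphate and washes are already included in the 40 mL. Small additions of enzyme and fixative would typically change the result by only a few percent, equally at both depths.

Some viruses will remain attached to particles or be lost on the filter. This would matter for estimating the total in the mud, but the stated quantity is extractable viruses, and both depths receive the same treatment, so no recovery correction is needed.

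With the variation among the three cores given alongside, the reported abundances should be 5 × 10⁷ extractable viruses per mL of sediment at the surface and 2.5 × 10⁶ per mL at 30 cm, a 20-fold decline.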